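When a supposed blank has an effect of its own, comparing against it can shrink or reverse the effect you want.

D-serine cannot replace the nutrient L-serine in yeast, so it looks like a safe blank in survival experiments. High doses nevertheless lengthen life by an unknown route, and L-serine's advantage is understated.

Similarly, fly larvae carrying an inactive form of a nerve-silencing toxin can respond weakly to pheromones, perhaps because the protein is indirectly harmful. Calling them normal understates the deficit in silenced animals. Both controls lack one activity but possess another.

Exercise.

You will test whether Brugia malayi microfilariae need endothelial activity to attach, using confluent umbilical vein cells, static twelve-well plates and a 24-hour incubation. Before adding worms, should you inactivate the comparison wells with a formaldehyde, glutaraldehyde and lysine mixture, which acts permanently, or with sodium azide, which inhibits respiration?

Solution. Removing metabolism, like removing nutritional value or toxin action, doesn't guarantee a blank. If inactivation adds adhesiveness, live cells will look less effective by comparison, and you could wrongly dismiss their role. Aldehydes can indeed multiply attachment by ten or more, possibly by unmasking sites, while azide-treated layers appear to bind roughly normally.

Take azide. Find the lowest dose that inactivates without breaking confluence, apply it for two hours at 37°C, and give five warm PBS washes. Confirm inactivity and coverage then and at 24 hours. Since not every laboratory sees the fixation effect, check it in separate wells, interpreted only as modified surfaces.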